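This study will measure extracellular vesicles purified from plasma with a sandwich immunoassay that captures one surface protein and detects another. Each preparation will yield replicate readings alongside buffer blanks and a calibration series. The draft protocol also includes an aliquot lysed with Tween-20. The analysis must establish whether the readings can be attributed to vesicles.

Signal that persists in Tween-20 will not be classified as nonspecific on that basis. The assay responds to anything bearing both accessible proteins, intact or otherwise, and Tween-20 can increase genuine vesicle signal. Because this is known only from limited work on one plasma standard with CD81/CD63 digital bead detection, we will qualify the control on our own material.

One preparation will be divided among six conditions: no treatment, Tween-20 at 1%, 5% and 15%, and cooled sonication for 5 and 20 minutes. Extended sonication is included because it can reduce readings nearly to background. Equal inputs will be assayed in replicate, with blanks and calibrators containing the same detergent concentration as their samples.

For each condition, we will divide the blank-corrected signal by that of the untreated aliquot. Ratios near zero will prompt a separate assay of each antigen, since epitope damage could also erase the signal.

If no condition passes, we will first try different sonication settings or a stronger detergent. We will adopt only a treatment that removes the paired signal and leaves both antigens detectable.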